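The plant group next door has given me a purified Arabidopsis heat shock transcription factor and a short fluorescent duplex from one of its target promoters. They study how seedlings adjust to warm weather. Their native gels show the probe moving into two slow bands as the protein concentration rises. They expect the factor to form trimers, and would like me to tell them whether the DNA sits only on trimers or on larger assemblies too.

Native mobility will not count subunits, and a protein stain will not reveal DNA. I can borrow from p53, where a short duplex stays with mildly glutaraldehyde-fixed oligomers through cold SDS-PAGE. Poor reactivity with duplex DNA is thus no reason to assume that all the probe will be lost.

That evidence covers only human and mouse p53, so my first job is testing retention. I will bind the factor to its probe, try fresh glutaraldehyde from 0.01% to 0.5% for 20 minutes, and load unheated samples beside unfixed and probe-only lanes. After electrophoresis at 4°C, I will record fluorescence and then stain for protein.

If dye follows the oligomers only after fixation, I will choose a low dose that preserves the trimer. The markers will then size each assembly, and the dye will identify those carrying DNA. Protein alone, competitor duplexes and a binding-defective mutant will serve as controls.

If the bands stay dark, this factor may simply lose its DNA in SDS. Either way, I will compare with the native gels and report no affinities.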